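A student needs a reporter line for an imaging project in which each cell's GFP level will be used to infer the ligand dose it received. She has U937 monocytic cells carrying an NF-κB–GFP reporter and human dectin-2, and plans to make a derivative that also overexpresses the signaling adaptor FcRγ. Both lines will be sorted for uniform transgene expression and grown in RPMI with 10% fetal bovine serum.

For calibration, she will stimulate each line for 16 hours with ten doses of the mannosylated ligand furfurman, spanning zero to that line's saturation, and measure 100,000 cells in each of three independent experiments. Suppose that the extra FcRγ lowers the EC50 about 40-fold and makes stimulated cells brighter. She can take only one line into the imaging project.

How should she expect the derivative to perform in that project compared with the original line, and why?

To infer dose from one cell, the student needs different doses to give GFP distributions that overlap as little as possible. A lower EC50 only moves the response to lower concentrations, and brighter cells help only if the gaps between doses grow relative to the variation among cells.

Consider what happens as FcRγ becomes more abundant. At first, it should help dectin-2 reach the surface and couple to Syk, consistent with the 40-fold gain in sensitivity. Would that gain apply only to furfurman? There is no reason it should. Dectin-2 binds glycans rich in mannose, and U937 cells display such glycans themselves, while serum may supply more. The derivative may therefore respond to its own culture before she adds anything.

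Cells differ in their glycans and in how much they touch their neighbors, so this stimulus would probably broaden the baseline as well as raise it, even with uniform transgene expression. Meanwhile, NF-κB and GFP production set a ceiling on the response. Stimulated cells could be brighter while adjacent doses overlap more, and subtracting the average background would not remove that scatter.

She should expect poorer dose discrimination from the derivative and plan to image the original line, checking the overlap between doses in her calibration before committing. If the derivative's untreated cells are bright, she can grow them in 25 mM mannose, with 25 mM galactose as the control, allowing about 48 hours for existing GFP to decline. A drop specific to mannose would support glycan recognition as the cause.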